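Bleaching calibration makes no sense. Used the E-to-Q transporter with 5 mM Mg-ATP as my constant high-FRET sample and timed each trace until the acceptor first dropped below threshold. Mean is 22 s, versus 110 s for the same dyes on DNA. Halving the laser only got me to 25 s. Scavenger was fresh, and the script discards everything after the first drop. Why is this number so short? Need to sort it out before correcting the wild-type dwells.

You're most likely timing real transporter openings, which your script counts as bleaching. Closure can reverse without hydrolysis, so some E-to-Q transporters reopen as fast as wild type despite being mostly closed. If bleaching scales with power, your two measurements give about 90 s for bleaching at full power, close to the DNA value, plus a light-independent process of about 29 s.

Check the untruncated traces. Openings should fall to the apo FRET level and often recover, with the acceptor still visible under direct excitation. Bleached or blinking acceptors give donor-only signal.

Don't correct with 22 s, which would inflate your wild-type dwells. Measure acceptor survival on the protein to its final, irreversible loss under the same illumination, using 110 s provisionally. Then subtract that bleaching rate from the observed wild-type exit rate, provided both are roughly single exponential.

For a constant high-FRET sample, try wild type with Mg-ATP and 1 mM orthovanadate, but check that it closes and stays closed.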